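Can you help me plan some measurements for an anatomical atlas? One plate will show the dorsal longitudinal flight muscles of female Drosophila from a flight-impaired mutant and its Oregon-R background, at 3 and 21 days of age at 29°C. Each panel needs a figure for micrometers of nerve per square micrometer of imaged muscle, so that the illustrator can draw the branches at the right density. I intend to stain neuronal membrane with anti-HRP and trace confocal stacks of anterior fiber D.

Your plan is right, and anti-HRP tracing is all you need.

Length becomes a trap when it stands in for synaptic health. Females of several flight-impaired mutant lines maintain or extend their nerves on these muscles as they age, even as a smaller share of the terminal swellings stains for synaptic markers. Your illustrator, however, needs the amount of nerve. A branch belongs in the drawing whatever synaptic proteins it contains, and a membrane stain shows that branch directly.

Proceed as follows.

1. Rear both genotypes on the same food at similar density, and collect females at the two ages. Give every panel its own flies. Oregon-R gains nerve length with age, so a young control cannot represent an old one.
2. Dissect and fix the thoraces in a consistent way, then stain with anti-HRP. Mount them with spacers, since squashing the muscle would distort the area you divide by.
3. Find the same anterior region of fiber D in each fly. Starting at its surface, take 30 slices at 1.0 µm intervals, using the 63× objective and 2.5× zoom. Leave the settings unchanged between groups.
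4. Code the files so that the person tracing knows neither age nor genotype. Trace all labeled branches in each calibrated stack and sum their lengths.
5. Outline the muscle in a projection of that stack and measure its area. Calculate coverage as total traced length in µm divided by muscle area in µm². If you image several fields in one fly, average them into one value.
6. Report the mean, spread and number of flies for each panel, together with the imaging depth.

Caption the numbers as nerve length per unit muscle area. Then send the illustrator each group's mean, along with the tracing from the fly closest to it.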